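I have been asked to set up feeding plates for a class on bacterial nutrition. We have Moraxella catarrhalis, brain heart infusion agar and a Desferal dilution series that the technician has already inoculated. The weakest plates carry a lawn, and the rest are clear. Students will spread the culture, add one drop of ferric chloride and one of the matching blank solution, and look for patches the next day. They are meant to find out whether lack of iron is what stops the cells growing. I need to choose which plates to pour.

My instinct is to take the lowest Desferal level that clears the lawn. When would that mislead me? It would if I were crediting growth on transferrin to a receptor, because iron probably escapes the protein and feeds cells through other transporters, even on a clear plate. I would then need enough chelator to stop a receptor-null mutant.

But our drop is ferric chloride, and uptake by any route answers the students' question. There is no receptor claim to protect. I will pour the lowest concentration that stays clear and have them compare iron with blank.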